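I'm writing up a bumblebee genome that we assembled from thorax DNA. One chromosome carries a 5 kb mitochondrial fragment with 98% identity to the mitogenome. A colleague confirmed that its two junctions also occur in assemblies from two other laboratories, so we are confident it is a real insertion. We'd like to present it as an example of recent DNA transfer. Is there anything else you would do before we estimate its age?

Yes, ask your colleague for the sequence between those junctions. Align all three copies to the same mitogenome and see whether the percentages agree. Shared junctions establish that the insertion exists, but your assembly could still have filled it with organelle sequence. This seems to happen occasionally, although the cause hasn't been demonstrated. Should the others be near 90%, your date could be around five times too recent, and you should resequence the locus using flank-anchored amplicons. Call it recent once independent copies agree and close relatives show an empty site.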